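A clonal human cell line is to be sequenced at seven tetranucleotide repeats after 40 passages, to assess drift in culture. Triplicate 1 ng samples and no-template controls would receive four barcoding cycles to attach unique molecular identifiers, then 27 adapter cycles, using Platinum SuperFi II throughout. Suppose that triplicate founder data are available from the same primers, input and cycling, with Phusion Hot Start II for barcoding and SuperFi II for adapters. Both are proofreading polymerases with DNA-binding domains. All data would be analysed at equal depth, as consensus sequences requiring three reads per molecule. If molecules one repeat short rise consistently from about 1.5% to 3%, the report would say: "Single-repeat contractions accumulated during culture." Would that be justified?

Counting is the first possible limit. One nanogram contains about 300 copies of each locus, so triplicates across seven loci offer at most about 6,000 original copies. Your rise would be roughly 90 versus 180 short copies at full recovery. Individual loci would be noisy, but a consistent pooled doubling could be detected even with substantial losses.

The next issue is whether those molecules were already short in the cells. Consensus calling removes most slippage from the 27 adapter cycles, because those errors usually affect only part of a barcode family. That stage also uses the same enzyme in both datasets. However, a slip made while a barcode is being attached is inherited by the whole family and looks like a real allele. Neither equal depth nor requiring three reads removes it.

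Barcoding is exactly where your protocols differ, with Phusion for the founder and SuperFi II for the passaged cells. Proofreading does not make them equivalent, because a looped-out repeat can leave a correctly paired end with nothing to excise. Nor does having a DNA-binding domain guarantee equal slippage in different enzymes and buffers. Each barcoded strand has been copied between one and four times, so a difference of around half to one percentage point per copying event could explain your whole increase. That is plausible at these repeats, and it would reproduce across triplicates while leaving the no-template controls clean. We don't know which enzyme slips more here, so real contraction remains possible but cannot be separated from the enzyme change.

The statement would therefore not be justified. Rerun founder DNA in triplicate alongside the passage 40 samples, using SuperFi II throughout, and report accumulated contractions only if the increase persists in that comparison.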